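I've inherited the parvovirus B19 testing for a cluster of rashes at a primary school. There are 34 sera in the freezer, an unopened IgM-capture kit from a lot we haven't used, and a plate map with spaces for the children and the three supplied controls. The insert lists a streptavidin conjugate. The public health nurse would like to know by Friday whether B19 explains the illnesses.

Suppose all 34 come out negative. What would tell me that the plate could have found a case? With this map, possibly nothing. The positive and cutoff vials could contain biotinylated IgM, which would stick to the capture layer and pick up streptavidin unaided. I could have dead antigen or detection antibody and still tick every acceptance box.

So my priority is getting independently confirmed B19 IgM serum from the reference laboratory. I want a steady low positive, because a very strong one might survive a substantial loss of sensitivity. It goes on the children's plate along with a known negative. Unless it reads positive there, I will report no negatives and will refer the samples.

Since the lot is new, I'll request 8 to 10 known sera across the negative, weak and strong range and run those first. I also don't know what this manufacturer puts in its controls, so I'll try them with and without antigen and detection antibody. Color in both conditions would mean that they skip those reagents.

Separately, I need the onset dates, since none of this catches blood drawn before IgM develops.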